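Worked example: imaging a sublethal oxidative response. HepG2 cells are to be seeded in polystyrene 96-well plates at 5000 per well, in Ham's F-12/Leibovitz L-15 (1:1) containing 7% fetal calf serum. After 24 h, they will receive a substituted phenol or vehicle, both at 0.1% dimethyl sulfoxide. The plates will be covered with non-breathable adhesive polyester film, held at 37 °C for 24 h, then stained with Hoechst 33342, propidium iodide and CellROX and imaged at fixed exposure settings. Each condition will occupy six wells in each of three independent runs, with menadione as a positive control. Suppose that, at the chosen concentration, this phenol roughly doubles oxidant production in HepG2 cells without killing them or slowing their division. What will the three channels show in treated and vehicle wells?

Let's follow the phenol first. From the medium it can enter cells, bind serum, sorb to plastic or adhesive, or evaporate. Evaporation could both lower the dose and expose the vehicle wells, but our film closes each well separately, leaving only a small headspace. Binding may lower the free concentration, but it would have to remove much of the active dose to erase the response. We are given a concentration that doubles oxidant production, and nothing here points to such an additional loss.

Next we follow the oxygen from which the oxidants are made. Could sealing exhaust it? Roughly 0.2 mL of headspace holds about 1.5 to 2 µmol, while some ten thousand cells use roughly 0.05 to 0.1 µmol a day. We have ample margin. The F-12/L-15 mixture also has relatively little bicarbonate and reduced dependence on incubator CO₂, so this small culture should keep a workable pH.

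Finally, we turn oxidants into a number. Most are consumed by cellular defences, and CellROX samples a fraction of those present during staining. It therefore reports ongoing stress, and background fluorescence can pull a twofold change in production below a twofold change in brightness. Background would have to dominate to hide the difference, though. Fixed, unsaturated exposures keep the wells comparable, and menadione checks that the dye responds.

We should see similar numbers of normal Hoechst-stained nuclei in treated and vehicle wells, with equally few propidium iodide-positive cells. CellROX should be clearly brighter per cell in treated wells, roughly approaching twice the vehicle signal after background subtraction, although the exact ratio need not be two. Together, the channels will show oxidative stress without cell loss or death.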